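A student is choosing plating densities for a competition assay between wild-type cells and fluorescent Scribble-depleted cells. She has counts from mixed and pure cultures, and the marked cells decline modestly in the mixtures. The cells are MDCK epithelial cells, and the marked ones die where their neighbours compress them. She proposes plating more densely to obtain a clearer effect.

The right density follows from what causes death. In differentiating mouse embryonic stem cells, killing needs L-proline to repress a protective stress response, so crowding can spare losers, probably by depleting proline. Reports on that vary, and it needs checking by titration.

Here, death comes from compression. More cells per area produce more compression and hence more elimination, so her proposal is sound. She should plate more densely, match the pure cultures by total density, and confirm that 1 − (loser fold expansion mixed / loser fold expansion alone) rises.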